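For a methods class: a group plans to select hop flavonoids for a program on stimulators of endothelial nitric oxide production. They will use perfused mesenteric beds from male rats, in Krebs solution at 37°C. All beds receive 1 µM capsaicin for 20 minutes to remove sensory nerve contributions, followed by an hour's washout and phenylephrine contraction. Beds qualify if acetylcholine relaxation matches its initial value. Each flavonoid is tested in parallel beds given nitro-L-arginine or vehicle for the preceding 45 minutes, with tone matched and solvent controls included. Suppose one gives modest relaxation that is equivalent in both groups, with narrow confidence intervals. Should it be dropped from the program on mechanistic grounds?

Equivalent relaxation with and without nitro-L-arginine suggests that the response in these beds does not need nitric oxide synthase. Narrow intervals argue against poor power, matched tone removes the effect of inhibition on baseline constriction, and solvent controls cover the vehicle. Forty-five minutes is ample at a usual inhibitor concentration. Endothelium-dependent hyperpolarization can compensate for lost nitric oxide in this bed, although exact compensation of a modest response would be somewhat fortuitous.

Dropping the compound, however, requires that the beds could have shown nitric oxide stimulation had the flavonoid been capable of it. Capsaicin is intended for the sensory nerves, but it reaches the whole vessel wall, including the endothelium. It activates and then desensitizes TRPV1 wherever that channel is present. As I recall, there is evidence that endothelial TRPV1 drives nitric oxide release in rat mesenteric vessels, although endothelial expression is disputed. An hour's washout removes free capsaicin without guaranteeing that the channel recovers. I do not know whether this flavonoid acts on TRPV1, but plant phenolics often modulate TRP channels, so I cannot dismiss the route.

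The acetylcholine check does not settle this. Acetylcholine acts through muscarinic receptors and can relax the bed normally with TRPV1 silenced. Much of its effect here is also independent of nitric oxide. Because every bed received capsaicin, both groups could have lost the same nitric oxide component before the comparison began. A remaining direct action on smooth muscle would then give precisely the modest, equivalent relaxation described.

I would not drop it yet, since there is a real risk that the pretreatment removed the activity being sought. I would repeat the inhibitor comparison in beds never exposed to capsaicin, blocking CGRP receptors in both groups to limit the sensory nerve contribution. If relaxation remains insensitive to nitro-L-arginine there, dropping the flavonoid is reasonable.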